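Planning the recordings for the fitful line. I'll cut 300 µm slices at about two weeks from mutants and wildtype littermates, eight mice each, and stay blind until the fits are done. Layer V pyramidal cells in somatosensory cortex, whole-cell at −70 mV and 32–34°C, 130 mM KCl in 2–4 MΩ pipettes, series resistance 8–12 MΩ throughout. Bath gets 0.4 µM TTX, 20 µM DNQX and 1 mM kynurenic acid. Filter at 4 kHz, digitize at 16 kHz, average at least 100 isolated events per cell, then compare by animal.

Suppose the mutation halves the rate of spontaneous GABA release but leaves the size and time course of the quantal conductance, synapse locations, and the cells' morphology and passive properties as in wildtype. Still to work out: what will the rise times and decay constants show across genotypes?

I start with what sets the shape of these currents. With TTX present, glutamate receptors blocked and chloride reversing near 0 mV, I am recording inward GABA-A miniatures. Their shape reflects the quantal conductance, filtered by the dendrites, electrode and amplifier. Release rate determines how often they arrive, and everything that shapes them is stipulated to be unchanged.

Could series resistance create a difference? Taking a rough 20–50 pF of rapidly charged membrane, 8–12 MΩ gives a time constant of about 0.2–0.6 ms. That is enough to slow a submillisecond rise, though it matters much less for a decay lasting several milliseconds. To produce a genotype effect, however, resistance would have to differ systematically, with one group near 8 MΩ and the other near 12. With matched passive properties, the same narrow range and blind recording, I expect only scatter. The 4 kHz filter likewise treats both groups equally.

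I also wonder about overlap, since the busier wildtype trace could hide second events in the tails and appear to decay more slowly. At a rough 5–10 events per second, perhaps 10–20% would have another within 20 ms, but selecting isolated events removes most of those. Undetected small events should mainly add a little baseline noise. Because amplitudes and synapse locations match, the detection threshold samples essentially the same population in both genotypes. If the mutation did nothing at all, I would see these same waveforms, with matching frequencies too.

So I expect rise times and decay constants to be indistinguishable across genotypes, roughly 0.5–1 ms and 4–10 ms respectively at this age and temperature. Amplitudes should match as well. The mutation will show as about half the event frequency and doubled intervals, so collecting 100 events will take roughly twice as long.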